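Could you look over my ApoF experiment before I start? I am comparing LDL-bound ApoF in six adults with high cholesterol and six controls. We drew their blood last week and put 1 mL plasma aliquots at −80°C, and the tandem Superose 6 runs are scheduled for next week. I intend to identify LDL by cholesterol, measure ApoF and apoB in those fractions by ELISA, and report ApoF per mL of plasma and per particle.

Your plan is sound. Measuring only the LDL fractions becomes misleading after many months or years at −80°C, because ApoF gradually leaves LDL and elutes near 96 kDa. That peak must then be added back. Your plasma will have been frozen for about two weeks, and the profile holds for at least two months, so you can use the LDL peak directly.

1. Thaw an aliquot and measure its lipids first, since the next step can take out up to half the triglyceride.
2. Pass the plasma through a 0.45 µm filter. This should cause no detectable loss of ApoF.
3. Apply 250–500 µL to the columns, note the exact volume, and collect 1 mL fractions.
4. Use cholesterol to identify LDL. Measure ApoF and apoB across the whole peak, with a few extra tubes on either side. End the LDL window at the ApoF valley before the 470 kDa HDL-associated complex, so that this larger pool is not counted.
5. Multiply each LDL fraction's ApoF concentration by its volume and add the amounts. Then calculate **LDL-bound ApoF concentration = LDL-peak ApoF / plasma volume applied**.
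6. Total the apoB over the same fractions. Convert both proteins to moles and divide ApoF by apoB to obtain ApoF per particle.
7. For routine quality control, assay a complete run and compare its total ApoF with unfractionated plasma. The columns should lose less than about 10%.
8. Compare the groups with each donor as one replicate.

As a rough guide, controls should have around 1 µg of LDL-bound ApoF per mL of plasma. You can refreeze an aliquot for a prompt repeat, because the profile tolerates several freeze-thaw cycles. State the storage time in your methods and report the values as measured.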